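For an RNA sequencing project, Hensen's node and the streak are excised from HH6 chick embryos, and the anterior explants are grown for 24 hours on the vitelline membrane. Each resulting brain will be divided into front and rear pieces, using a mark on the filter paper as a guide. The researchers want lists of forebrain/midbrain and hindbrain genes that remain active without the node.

**1. What could a hasty gene list get wrong?**

It could swap or mix regions, because the rear piece may contain forebrain.

**2. How would forebrain get there?**

With an open slot and loose confinement, the neural plate halves collide and protrude backwards, carrying OTX2 tissue behind KROX20 tissue.

**3. What should change before collecting samples?**

Push the cut edges together, then burn a close, complete ring of spots in the membrane with a soldering iron at about 250°C. Evidence is limited to examples, so confirm healing and marker order in stained siblings.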